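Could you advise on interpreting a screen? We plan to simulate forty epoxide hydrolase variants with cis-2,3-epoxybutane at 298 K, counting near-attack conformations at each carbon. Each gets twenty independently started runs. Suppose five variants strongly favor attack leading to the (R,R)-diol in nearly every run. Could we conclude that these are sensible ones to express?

Many would fear a trajectory stuck in one pose, but agreement among twenty independent starts answers that. The subtler issue is that you are reading an outcome from the approach to it, which misleads if something new intervenes in between. Bulky or conjugating groups on the reacting carbons appear to do just that. Their clashes and orbital alignment probably emerge only in the transition state, and with a diaryl epoxide, counts do no better than a coin toss.

Your carbons each carry only a methyl group and a hydrogen. Small aliphatic substrates like this are where counting is a useful screen. So yes, those five would be reasonable candidates for (R,R) selectivity. Rank them by their ratios and go on to express and assay them as usual.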